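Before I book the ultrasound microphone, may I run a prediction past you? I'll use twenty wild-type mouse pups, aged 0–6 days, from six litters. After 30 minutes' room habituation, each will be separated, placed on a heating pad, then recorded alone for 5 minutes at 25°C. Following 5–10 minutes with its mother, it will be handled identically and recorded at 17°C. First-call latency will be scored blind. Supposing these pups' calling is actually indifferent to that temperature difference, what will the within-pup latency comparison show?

With temperature assumed to have no effect, any consistent latency shift must come from something else that distinguishes the second recording from the first. The main candidate is maternal potentiation, in which a pup briefly reunited with its mother calls more vigorously on being separated again. Because 17°C always comes second, this could resemble a response to cooling.

Its likely size depends on species and age. Potentiation is most robust in rats from around the second postnatal week. In mice it is less consistent, depends on strain, and is mainly associated with pups older than these. At 0–6 days, calling is driven largely by immediate physical stimuli. Potentiation also chiefly concerns call number and intensity, whereas first-call latency is noisy and strongly affected by being picked up and put down. With twenty pups, an order effect would need to reach roughly half a standard deviation of the paired differences to show up, and more if littermates respond alike. That is possible, but unlikely in mice this young.

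Fatigue or lingering body cooling could also carry over from the first session. However, five minutes of isolation is brief, and reunion followed by the same heating pad step should return pups to a similar starting state. Identical handling likewise gives both recordings about the same tactile trigger, so little directional bias is expected.

The likeliest result is therefore no consistent within-pup difference in latency. Some pups will call sooner at 17°C and others later, sometimes by a wide margin, with the paired differences centred near zero. Silent pups should be retained as censored at 300 seconds. Booking the microphone is reasonable. Running half of each litter at 17°C first would make a positive finding easier to defend at no extra cost, but the fixed order is unlikely to manufacture one at this age.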